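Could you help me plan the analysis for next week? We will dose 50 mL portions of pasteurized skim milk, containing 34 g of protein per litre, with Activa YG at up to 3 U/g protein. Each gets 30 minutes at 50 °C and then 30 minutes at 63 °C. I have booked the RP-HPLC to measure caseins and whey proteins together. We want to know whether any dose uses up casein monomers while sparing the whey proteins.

In milk treated this way, whey peak areas can rise while the whey monomer bands on SDS-PAGE fade with dose. Your chromatograms could therefore make a dose look harmless to whey when it is not, so base that part of the answer on a gel.

Each portion holds 1.7 g of protein. Add 0, 1.7, 3.4 and 5.1 U to obtain 0, 1, 2 and 3 U/g, and take all four through both temperature steps together. Prepare another enzyme-free portion that skips the 63 °C step. That heating has a negligible effect by itself, and this portion lets you show it.

The essential run is non-reducing SDS-PAGE on a 4–20% gradient gel. Dilute and load all the milks equally, and include milk protein standards. Judge the β-lactoglobulin and α-lactalbumin bands at each dose against those of the heated, enzyme-free milk. Expect them to weaken along the series. This gives you a direction, and if you need a percentage, calibrated densitometry is the first thing to try.

Keep your HPLC booking for the casein monomers. Their peaks fall with dose, with κ-casein falling proportionally most. Do not convert the treated milk's whey areas into concentrations or seek confirmation from another RP-HPLC method. The enzyme cannot make whey protein. Any extra area may well be cross-linked material eluting at the same time, but other ingredients in Activa YG remain a possibility.

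If you intend to name cross-linking as the cause of either change, first analyse milk with a matching dose of previously inactivated enzyme by both techniques. Add a reducing gel, since disulfide-linked aggregates can also deplete the non-reducing bands.

Count a dose as sparing the whey proteins only if its bands match the heated control. Wherever they are fainter, record whey monomer loss, however large the peaks.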